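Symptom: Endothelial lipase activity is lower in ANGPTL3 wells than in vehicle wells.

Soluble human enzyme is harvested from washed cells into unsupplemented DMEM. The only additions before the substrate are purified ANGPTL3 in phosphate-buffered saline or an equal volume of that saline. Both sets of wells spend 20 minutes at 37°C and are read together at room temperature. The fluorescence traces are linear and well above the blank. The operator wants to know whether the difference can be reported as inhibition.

Assessment: A low reading can mislead when heparin is present during the warm incubation. At about 1 U/ml, it can speed the soluble enzyme's inactivation, which looks like inhibition against a control lacking heparin. Here, neither the harvest medium nor the additions contain any, and the vehicle wells undergo the same spontaneous loss as the treated wells.

Action: Accept the difference as ANGPTL3 inhibition. Subtract the blank from each slope, calculate 100 × [1 − (treated slope / vehicle slope)], and report that percentage with the incubation time and temperature.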